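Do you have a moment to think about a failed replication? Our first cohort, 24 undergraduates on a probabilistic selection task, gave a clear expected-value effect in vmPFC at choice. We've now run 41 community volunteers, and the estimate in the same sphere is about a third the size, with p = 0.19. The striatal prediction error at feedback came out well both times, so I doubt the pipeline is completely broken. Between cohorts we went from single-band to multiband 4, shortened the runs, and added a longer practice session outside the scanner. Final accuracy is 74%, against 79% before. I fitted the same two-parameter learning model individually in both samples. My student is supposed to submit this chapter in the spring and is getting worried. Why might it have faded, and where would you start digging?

My best bet is a real effect that was overestimated in 24 people and is now measured less well. Test the cohort difference directly, since the estimates may be compatible. If the sphere was centred on cohort one's peak, shrinkage is expected, so rerun both with an independent meta-analytic region.

Next I'd suspect the value regressor. Individual learning rates are noisy, and shorter runs may have left fewer trials. Prediction errors survive poor fits because the outcome dominates them, so the striatum offers limited reassurance. Refit both cohorts hierarchically, or with group median parameters, and scale the regressors identically. If practice used the same stimuli, carry those values forward, because starting from zero would be wrong and much of the learning may have preceded scanning.

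Third is acquisition, as multiband can cost signal in ventral and medial regions. Compare temporal SNR and coverage in the sphere, and check that dropout in a few people hasn't trimmed the group mask. I'd do this first, as it takes an afternoon. The modest accuracy drop matters mainly if it hides a cluster of chance performers.

Write down these few checks beforehand and report them all. If nothing changes, your student still has a sound chapter, with both estimates and their intervals, a pooled analysis of 65 with cohort as a covariate, and a replicated striatal effect.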